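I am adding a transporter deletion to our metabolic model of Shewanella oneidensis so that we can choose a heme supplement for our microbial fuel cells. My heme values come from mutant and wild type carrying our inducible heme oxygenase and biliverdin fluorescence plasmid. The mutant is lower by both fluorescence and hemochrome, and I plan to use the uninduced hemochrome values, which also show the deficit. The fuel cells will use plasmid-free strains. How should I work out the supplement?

Establish that there is a deficit before choosing a dose. Your uninduced cells can still make heme-consuming oxygenase, which may affect the genotypes unequally. The plasmid-free mutant could have excess heme, leaving your model pointing the wrong way.

Grow both genotypes plasmid-free, uninduced, and induced under matched conditions. Measure heme per unit biomass by hemochrome and by porphyrin fluorescence minus an unheated blank. If the assays agree, give the model the plasmid-free mutant-to-wild-type ratio, and titrate a supplement only if that ratio is clearly below one. No known correction factor recovers it from your present values.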